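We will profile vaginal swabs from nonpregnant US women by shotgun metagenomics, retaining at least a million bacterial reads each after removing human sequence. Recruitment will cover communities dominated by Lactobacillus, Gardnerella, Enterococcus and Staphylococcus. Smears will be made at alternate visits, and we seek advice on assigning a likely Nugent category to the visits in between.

Review: Host DNA is the usual concern with shotgun data, but your bacterial depth is ample for identifying dominant taxa.

My concern is that you must infer a microscope score for organisms it was never designed to describe. Outside its intended range, a scoring rule can give a tidy answer on paper that real specimens do not follow. Here, awarding four points for missing lactobacilli and none for cocci would label your Enterococcus and Staphylococcus visits intermediate, and could create apparent swings between smeared and unsmeared visits.

When identified by 16S sequencing, those two communities most often score 0–3, for reasons that remain unknown. I suspect the same holds for shotgun profiles, and your smeared visits can test it. Match taxon names to a fixed reference such as VALENCIA, assign subtypes, and tabulate each against blinded smear scores, counting women as well as samples. Keep the Enterococcus and Staphylococcus subtypes separate. Then give each unsmeared visit the commonest observed category for its subtype, marked as a prediction, and leave it unassigned where the pairs are too few.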